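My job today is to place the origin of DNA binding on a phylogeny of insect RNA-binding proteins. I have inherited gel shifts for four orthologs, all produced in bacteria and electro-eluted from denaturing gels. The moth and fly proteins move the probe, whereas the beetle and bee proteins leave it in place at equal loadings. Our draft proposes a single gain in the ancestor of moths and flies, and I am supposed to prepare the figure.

The proposed gain depends on two negatives, and I do not trust them yet. Host RNA can stay with these proteins through denaturing purification and block DNA binding. I could end up plotting differences in contamination on the tree.

I will split each stock, incubating one portion with buffer and the other with RNases A and T1, starting at 0.5 and 20 units per 500 ng for 30 minutes at 37°C. Then I will titrate the pairs against constant DNA, using material of matching age. I need probe with RNase alone because RNase A can shift DNA, plus both portions without probe to reveal bacterial DNA.

Before entering any zero, I will verify that the digested protein is soluble and has lost its RNA, using a gel and A260/280 (roughly 0.5–0.7 after cleanup). Precipitation or stubborn RNA would send me to anion exchange or on-column urea washes and refolding.

Evidence for this masking covers very few proteins, so our original pattern may hold. If the beetle or bee protein starts binding, however, we must reconsider the branch.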